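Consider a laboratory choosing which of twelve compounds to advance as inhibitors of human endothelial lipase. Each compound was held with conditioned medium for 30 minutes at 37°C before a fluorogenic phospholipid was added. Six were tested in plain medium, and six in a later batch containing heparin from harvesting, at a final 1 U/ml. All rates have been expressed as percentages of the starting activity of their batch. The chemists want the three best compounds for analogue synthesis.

Before ranking anything, give each batch its own vehicle control, incubated for the same 30 minutes. Heparin at this dose can shorten the soluble enzyme's half-life from roughly 25 minutes to 15. An inert compound would then leave about 44% of starting activity in plain medium and 25% in the later batch, appearing about 40% inhibitory by comparison. Dividing by starting activity corrects for yield but leaves this difference intact.

1. Incubate compound and vehicle wells together, with identical enzyme batch and heparin concentration.
2. Read at room temperature and take blank-subtracted linear slopes.
3. Calculate inhibition as 1 − (compound slope / matched vehicle slope).
4. Rank these values, then confirm the leaders in a single preparation.

If the vehicle wells were omitted, repeat the assay. The half-lives above rest on limited evidence and should not serve as correction factors. To check the effect locally, split the plain medium, add heparin to half, and follow both portions for an hour at 37°C.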